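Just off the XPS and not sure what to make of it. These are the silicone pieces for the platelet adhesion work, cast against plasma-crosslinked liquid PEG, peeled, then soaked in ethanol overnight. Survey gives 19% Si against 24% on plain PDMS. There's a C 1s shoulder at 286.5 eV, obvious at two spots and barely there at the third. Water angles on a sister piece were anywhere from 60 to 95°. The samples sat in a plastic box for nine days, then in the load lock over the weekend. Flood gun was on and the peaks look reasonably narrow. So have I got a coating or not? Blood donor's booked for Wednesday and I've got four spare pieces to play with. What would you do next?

You very probably have a coating, but it's patchy, partly covered by silicone, or both. The 286.5 eV shoulder is the ether carbon expected from PEG, and it survived overnight ethanol. Narrow peaks make charging an unlikely explanation, and the scattered angles independently suggest an uneven surface. I wouldn't rely on this batch for Wednesday without another check.

My first suspect is uneven transfer because the liquid PEG was too deep. Above roughly 50 μm the skin tends to stay open or break during casting, probably because its wrinkles can't rest on the dish floor. The other possibility is silicone migrating over the PEG in storage. XPS sees only the top 10 nm or so, so 19% Si can occur with PEG underneath, though a good coating should still wet well after nine days.

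Today, measure five marked positions on each of two spares, soak them in deionised water overnight, then blow them dry and remeasure immediately beside soaked plain PDMS. Include receding angles if you can. If the static angles converge around 60° or below, burial was the main problem and prehydrated pieces are reasonable to use. Spots staying near 90°, with receding angles like the control's, are effectively bare.

Use the third spare for fluorescent fibrinogen or albumin adsorption, if you have either, after the same soak and alongside plain PDMS. A uniformly dim surface is what you want, while bright patches show where platelets are likely to stick. Keep the fourth in reserve, and skip further XPS for now.

I'd also start a fresh batch today. Flood weighed, plasma-activated dishes with PEG and drain them inverted at a tilt under vacuum for about an hour, until 2.2 to 3.4 mg/cm² remains (20 to 30 μm). After plasma, check for a continuous matte skin before casting. Argon/oxygen skins can stay patchy even at that depth, so deposit about 200 nm of ethylene plasma polymer if you're set up for it. Move the pieces straight from ethanol into several changes of water, since residual ethanol affects platelets.

On Wednesday, use whichever batch is more uniform, equilibrated in PBS, with plain PDMS controls and several predetermined imaging fields per piece. If neither wets evenly, move the donor or treat the run as a pilot.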